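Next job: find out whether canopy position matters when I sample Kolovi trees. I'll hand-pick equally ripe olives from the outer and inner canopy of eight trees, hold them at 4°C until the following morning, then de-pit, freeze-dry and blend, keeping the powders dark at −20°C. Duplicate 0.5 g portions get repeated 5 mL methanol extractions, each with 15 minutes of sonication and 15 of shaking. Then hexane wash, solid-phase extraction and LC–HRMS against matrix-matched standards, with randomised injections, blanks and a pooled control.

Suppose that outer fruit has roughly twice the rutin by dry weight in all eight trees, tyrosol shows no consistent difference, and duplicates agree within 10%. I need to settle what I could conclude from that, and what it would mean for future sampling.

My first question is whether freeze-drying could create this difference. It can lose some phenolics or change their extractability, and matrix-matched standards would not reveal losses that occurred before extraction. But a shared proportional loss cancels when I compare outer with inner fruit. To manufacture a twofold difference, recovery from inner fruit would have to be half that from outer fruit in every tree. With equally ripe olives, identical drying, repeated methanol extraction and a fairly stable compound like rutin, I find that implausible.

I also wonder about the overnight hold and de-pitting, since damaged olive tissue hydrolyses and oxidises phenolics. One night at 4°C should do little to intact fruit, and I would freeze the flesh promptly after cutting. Any remaining change matters more for free tyrosol, which can be released from larger compounds such as ligstroside. That could blur a small tyrosol difference, but is unlikely to produce a consistent doubling of rutin. The close duplicates show that analytical scatter is much smaller than the rutin effect. The direction also makes biological sense, because light stimulates flavonol synthesis in fruit skin, while tyrosol comes from a different pathway.

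I would conclude that canopy position matters for rutin in these Kolovi trees at this harvest, with outer fruit containing about twice as much per unit dry weight. Light is the likeliest cause, although this comparison does not isolate it. For tyrosol, I would report no consistent effect detected, leaving room for a small one. In future, I would record and standardise canopy position when comparing trees or groves. For a whole-tree estimate, I would sample both zones in proportion to their share of the crop, since with equal shares, picking only outer fruit would overstate mean rutin by about a third.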